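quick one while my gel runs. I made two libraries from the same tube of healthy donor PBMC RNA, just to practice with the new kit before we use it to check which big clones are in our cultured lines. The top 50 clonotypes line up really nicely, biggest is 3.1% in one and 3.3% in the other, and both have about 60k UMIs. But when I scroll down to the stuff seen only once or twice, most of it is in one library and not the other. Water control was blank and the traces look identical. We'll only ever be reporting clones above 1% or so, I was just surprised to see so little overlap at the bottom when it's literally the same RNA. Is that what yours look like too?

That's just what good replicates should look like. PBMC RNA contains far more clonotypes than 60k UMIs can capture, so each library picks up a different random handful of the rare ones.

- A clone averaging one UMI per library gets missed about 37% of the time by chance alone, and most singletons come from clones much rarer than that.
- A clone at your 1% cutoff gets about 600 UMIs, so counting noise is only around 4% of its value and you'll see it every time.

With matching top clones and a blank water control, you're ready for the cultured lines. Just keep the unfiltered tables when comparing them, so a clone slipping from 1.05% to 0.95% doesn't get reported as lost.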